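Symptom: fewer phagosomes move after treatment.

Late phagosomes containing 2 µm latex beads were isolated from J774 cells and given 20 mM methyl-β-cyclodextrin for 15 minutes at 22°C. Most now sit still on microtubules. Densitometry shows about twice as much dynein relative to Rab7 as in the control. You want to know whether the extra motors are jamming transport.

Likely cause: The denominator shrank. Cholesterol removal can halve Rab7 and flotillin without releasing dynein, making the ratio 1/0.5 = 2. Movement can fail even though motor number is unchanged.

Fix: Equalize bead counts by optical density at 600 nm against bead standards, reblot, and compare unsaturated dynein bands directly. Then immunostain dynein and measure intensity around individual phagosomes. Look for an unchanged average and a reduced standard deviation, which suggest that the same motors have scattered.

Not every lab finds this retention, so let these checks decide for your samples.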